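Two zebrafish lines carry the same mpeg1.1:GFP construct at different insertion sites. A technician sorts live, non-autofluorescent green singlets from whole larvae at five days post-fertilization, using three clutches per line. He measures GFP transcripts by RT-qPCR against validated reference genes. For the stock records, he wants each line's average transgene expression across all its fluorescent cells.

**When would such a sort need independent evidence of cell identity?**
It would if the results were attributed to macrophages. Dendritic-like cells, metaphocytes, neutrophils and NK-like cells transcribe *mpeg1.1* as well, and neither GFP nor autofluorescence gates separate them out.

**Does that affect this measurement?**
No. His target is all fluorescent cells, so every one of those populations belongs in the tube.

**How should he proceed?**
He should keep his gates, normalize GFP to the reference genes, and report each line's mean and spread across clutches as expression in GFP-positive cells.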